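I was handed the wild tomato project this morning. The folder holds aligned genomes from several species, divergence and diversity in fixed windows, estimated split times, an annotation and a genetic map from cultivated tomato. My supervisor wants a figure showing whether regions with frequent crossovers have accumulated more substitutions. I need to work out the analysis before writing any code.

Above all, I need to compute each pair's divergence–recombination covariance for the chromosome interior as well as the whole length. My instinct says that removing the ends would just weaken a positive trend, but it can turn the trend negative. Ends with many crossovers and slightly faster substitution can dominate the total.

To justify trimming, I'll plot divergence along each chromosome for successively deeper splits and look for ends that lift more and more. If the fast regions lie elsewhere, I won't trim. I also need broadly conserved recombination and gene positions. I'll start with the middle half and slide the cutoff around the start of the upturn. Tomato chromosome centers recombine very little, so I must check that enough variation in recombination remains.

Next I'll plot covariance against split time T. With divergence d, recombination r and substitution rate k,

Cov(d, r) ≈ Cov(ancestral diversity, r) + 2T·Cov(k, r).

Half the slope is what I want. Correlation would blur it because the spread of divergence grows too.

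Could larger ancestral populations produce the trend? That is unlikely if the change dwarfs the diversity–recombination covariances in my living species, so I'll calculate those.

Then I'll rerun everything with exon density, for which constraint predicts increasingly negative covariance, and see whether exons or GC content account for the recombination pattern. For error bars, each bootstrap replicate will use the same genomic blocks for all pairs, since pairs crossing one node are almost copies.

The figure gets separate interior and whole-chromosome panels. If the interior is negative and falling, I'll describe slower substitution at higher recombination, consistent with purifying selection. I can't claim more, because trimming leaves some gene conversion and doesn't separate selection from mutation rate variation. Results elsewhere are mixed, so I'll test all twelve chromosomes.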